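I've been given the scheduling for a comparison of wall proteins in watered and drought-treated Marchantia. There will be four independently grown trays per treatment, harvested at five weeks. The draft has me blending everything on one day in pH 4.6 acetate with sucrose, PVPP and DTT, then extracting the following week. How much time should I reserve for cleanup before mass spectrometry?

Pseudoreplication would be the first objection, but the trays are independent.

What bothers me is committing every sample to one step and leaving quality until later. If disruption starts a lasting chemical change, and the protectant is sluggish under those conditions, time reserved downstream buys nothing.

Mature thalli brown severely in this buffer, probably partly because acidity keeps DTT unreactive. Oxidized phenolics can latch onto proteins, and gel filtration leaves the color behind. I could spoil all eight preparations and wait five weeks for replacements. If drought changes the browning, I might even read uneven damage as regulation.

I'll allow only the normal desalting time, and put a pilot on spare, equally old thalli ahead of the harvest. Every grinding buffer will get 10 mM TCEP, for its activity in acid, with 20 mM DTT and 1% PVPP, and be readjusted to pH 4.6 just before blending. Once the pilot gives light brown extracts with reproducible bands, I'll book the instrument.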